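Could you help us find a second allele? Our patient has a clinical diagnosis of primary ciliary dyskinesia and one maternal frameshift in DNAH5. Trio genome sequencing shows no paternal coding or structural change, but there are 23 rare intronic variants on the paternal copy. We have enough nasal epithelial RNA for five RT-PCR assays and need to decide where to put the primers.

Ordinarily you would test the five highest SpliceAI scores, but branchpoint damage can score modestly or not register at all, so even a generous threshold can lose it. Make a second ranking from all 23 variants. Using measured and predicted branchpoints together, select substitutions or deletions affecting positions −2 through 0, where 0 is the branchpoint. Favor hits at 0 or −2, particularly at an intron's sole branchpoint. Then list anything creating an acceptor dinucleotide between a branchpoint and its normal acceptor. Set aside assays for either kind, whatever SpliceAI says.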